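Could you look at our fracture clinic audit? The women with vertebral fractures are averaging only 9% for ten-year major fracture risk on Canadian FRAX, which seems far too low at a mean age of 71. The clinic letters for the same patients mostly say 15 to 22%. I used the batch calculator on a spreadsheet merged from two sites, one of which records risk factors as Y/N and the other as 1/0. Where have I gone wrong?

My best bet is that the calculator read the Y/N entries as "no" or as missing, so those women lost their previous fracture and other risk factors. Around 9% is close to what I'd expect at 71 with no risk factors, and restoring a fracture would bring many into the range in the letters.

The quickest check is to split the results by site and count the previous fracture values in the file you actually uploaded. Every woman in this group should have a 1. Then enter three patients from each site into the Canadian web calculator and compare with their batch results.

- If only the Y/N site is low, recode every risk factor to numeric 1/0 from the original files, allowing for lowercase letters and trailing spaces. Keep blanks separate until you know what they mean.
- If both sites are low and the fracture field is wrong, the merge may have turned whole columns into text, or "previous fracture" may have been recorded as one before the presenting fracture. The vertebral fracture itself counts, even if found only on imaging.
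- If the risk factors are right but the batch and web results differ, check the column order, sex coding and country model against the batch template. Scoring women as men would lower the results.
- If the gap appears only when BMD is included, check that you supplied femoral neck values in the expected format. A BMD of 0.65 g/cm² read as a T-score looks like excellent bone, as does a T-score that has lost its minus sign.

If the batch and web results agree but remain below the letters, ask the clinic whether it used different inputs, adjusted for spine BMD or quoted CAROC.

When you rerun, include one dummy patient twice, with and without a fracture. The two scores should differ clearly, which confirms that the field is being read.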